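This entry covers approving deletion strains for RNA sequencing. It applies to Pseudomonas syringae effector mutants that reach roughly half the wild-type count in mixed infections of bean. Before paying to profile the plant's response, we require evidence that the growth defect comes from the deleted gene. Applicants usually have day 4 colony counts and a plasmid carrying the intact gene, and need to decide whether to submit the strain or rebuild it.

1. Sample well into the population plateau before rejecting a strain. Plasmid rescue may take about two weeks even when the defect shows in four days, so an early verdict can discard a sound mutant. Name the late harvest as primary before inoculating.

2. Set dates from a wild-type growth curve. For bean infiltrated at 5 × 10⁴ CFU/ml, start with days 4, 7 and 14, covering rapid growth, early plateau and symptomatic late plateau. These dates have limited support, so each gene, host or construct type needs its own series.

3. Use the native promoter first. Constitutive promoters rescue inconsistently, and strong ones can impair wild type.

4. Compete the mutant and complemented mutant separately against wild type at 1:1. Grow enough plants for at least three replicates per harvest in each of three experiments. Always sample both, because rescue is interpretable only while the mutant remains attenuated. Test transient defects before they fade.

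5. Include an empty-vector control and score plasmid retention. These show whether vector cost or loss actually affects late samples.

6. Compute CI = (test/wild type in leaves) ÷ (test/wild type in inoculum), which corrects for unequal mixing. Analyze log CI so that gains and losses are symmetrical.

7. Compare the complemented CI with the mutant's and with 1. Record no detectable rescue unless it significantly exceeds the mutant's. If it does, record partial rescue when below 1, or apparent full rescue when indistinguishable from 1. Attach confidence intervals, since noise can mimic full recovery.

8. Approve strains with convincing rescue at the primary harvest. For the rest, compete wild type with and without the construct in leaves and rich medium. A cost confined to leaves points to an infection-specific effect, whereas one in medium points to burden or toxicity.

9. Resolve remaining cases with single-copy chromosomal complementation and independently made deletions, because a failed plasmid test alone does not prove the mutant faulty.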